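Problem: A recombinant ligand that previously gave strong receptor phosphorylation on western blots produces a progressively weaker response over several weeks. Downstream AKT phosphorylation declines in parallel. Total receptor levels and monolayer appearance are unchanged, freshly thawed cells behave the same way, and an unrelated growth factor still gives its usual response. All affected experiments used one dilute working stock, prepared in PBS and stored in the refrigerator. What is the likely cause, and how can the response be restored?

The working stock has most likely lost activity. Dilute protein in plain PBS sticks to tube walls and can aggregate or degrade over weeks in the refrigerator.

1. Thaw an untouched concentrated aliquot, or reconstitute a new vial according to the datasheet, typically at 100 µg/mL or more. Avoid vortexing.
2. Compare fresh and old stocks at the same nominal dose alongside vehicle. A restored response with fresh ligand confirms the cause.
3. Store single-use aliquots at −80°C in low-binding tubes, with 0.1% BSA as carrier if your assay permits, and dilute on the day.

If the frozen aliquot is also weak, try a new lot. Repeat any quantitative experiments that used the old stock, since the active dose is unknown.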